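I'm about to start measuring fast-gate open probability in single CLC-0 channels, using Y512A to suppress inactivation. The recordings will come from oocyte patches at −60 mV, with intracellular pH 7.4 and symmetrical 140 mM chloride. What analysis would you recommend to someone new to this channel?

People usually remove only obvious gaps, which can underestimate open probability: Y512A still shuts both pores often, sometimes briefly enough to look like fast gating. Those brief events are probably slow closures, though an extra closed state per pore could contribute.

Prefer C212S. For either mutant, a workable rule is to exclude zero-current events over 50 ms from all totals, after confirming that fast closures average about 10 ms. From the remaining times with zero, one and two pores open, report Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂).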